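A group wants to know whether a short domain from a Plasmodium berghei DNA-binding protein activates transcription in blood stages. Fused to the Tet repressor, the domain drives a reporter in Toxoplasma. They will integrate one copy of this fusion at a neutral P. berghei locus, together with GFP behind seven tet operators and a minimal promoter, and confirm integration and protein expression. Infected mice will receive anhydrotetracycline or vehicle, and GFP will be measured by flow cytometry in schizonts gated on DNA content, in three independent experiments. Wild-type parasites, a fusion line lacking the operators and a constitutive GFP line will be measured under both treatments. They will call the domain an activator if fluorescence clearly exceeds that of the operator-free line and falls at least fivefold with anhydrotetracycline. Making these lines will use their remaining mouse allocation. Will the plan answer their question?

Green fluorescence in a schizont can change for reasons unrelated to this domain. Anhydrotetracycline could slow development or alter background fluorescence, but gating on DNA content limits stage differences, and the treated wild-type and constitutive lines would expose a substantial general effect. A single verified copy at a neutral locus makes dosage and position small concerns. The operator array might have promoter activity of its own, which would lift the signal above the operator-free line, but I would not expect that activity to fall fivefold with the drug.

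So a positive result would convince me that expression depends on the fusion protein occupying the operators. Which part of the protein would be responsible? Deleting the operators removes both the repressor and the attached domain from the promoter. Adding the drug also removes both. Neither comparison separates them, and no planned line carries the repressor alone.

That matters if repressor binding can itself raise expression. Seven occupied operators could displace a nucleosome or otherwise expose a minimal promoter, and the repressor's own surface might recruit something in the parasite. The Tet repressor is usually a poor activator by itself, so I consider this the less likely explanation. However, I have no measurement for this promoter in P. berghei, and activity in Toxoplasma cannot supply one. If it happened, an inert domain would give bright schizonts, dim operator-free controls and a strong drug response. It would pass both criteria, with no mice left to discover the mistake.

An extra line is unaffordable, so I have to give something up. The operator-free line contributes least, because the drug-treated test line already estimates expression without bound protein, and wild-type parasites supply the autofluorescence baseline.

As written, the plan cannot assign activation to the domain. I would replace the operator-free line with one carrying the repressor alone and the identical seven-operator reporter, confirming comparable nuclear protein levels. I would call the domain an activator only if the fusion gives clearly more drug-sensitive fluorescence than that line.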